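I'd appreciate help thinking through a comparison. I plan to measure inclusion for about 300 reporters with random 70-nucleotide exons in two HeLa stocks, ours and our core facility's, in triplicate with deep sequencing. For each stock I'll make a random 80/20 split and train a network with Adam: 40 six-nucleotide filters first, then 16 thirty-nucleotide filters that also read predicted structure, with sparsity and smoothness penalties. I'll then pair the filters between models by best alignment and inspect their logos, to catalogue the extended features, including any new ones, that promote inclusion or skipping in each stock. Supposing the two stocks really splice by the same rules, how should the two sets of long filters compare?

I'll start by counting what the models have to learn from. An 80/20 split leaves about 240 training exons per stock. The short filters contain 960 sequence weights, and the long ones another 1,920 before structure is added. Deep sequencing and triplicates sharpen each inclusion value, but they supply no new sequences.

Could the penalties rescue that? With roughly 16,000 six-nucleotide windows, each hexamer appears only about four times, and any specific extended pattern scarcely at all. Many different filter sets will fit equally well, so starting weights and the split will largely decide which emerges. Sparsity and smoothness can make those accidents look tidy. The long filters are especially vulnerable because they fit what the short ones leave unexplained, and 60 test exons cannot validate them individually.

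I also doubt the pairing step. Best alignment always finds a partner, and shared reporters could make both models learn the same chance correlations, so even a match is weak evidence.

Even with identical splicing rules, I would expect the two sets of long filters to disagree substantially, sharing at most broad composition or folding trends. Apparently new or stock-specific features would mostly be fitting accidents. I would compare the stocks directly through inclusion of the same reporters, and retrain within one stock across seeds and splits to see the baseline disagreement. For a catalogue, I would use roughly tens to hundreds of thousands of exons, keep only features that recur across fits, and test them in newly designed reporters.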